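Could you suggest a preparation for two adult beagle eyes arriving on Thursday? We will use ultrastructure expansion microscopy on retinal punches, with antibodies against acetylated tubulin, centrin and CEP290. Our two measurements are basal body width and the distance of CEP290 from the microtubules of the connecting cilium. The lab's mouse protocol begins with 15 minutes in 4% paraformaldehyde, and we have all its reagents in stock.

Most people would start with that 15-minute fixation, and it is suitable for your experiment. It becomes a problem in dogs when outer segments must be imaged, because they tear and swell unevenly. Such work calls for 3 hours in 4% paraformaldehyde and another 24 hours in 2%. Both of your measurements lie within the basal body and connecting cilium, which brief fixation preserves adequately.

On Thursday, remove the cornea, lens and vitreous, and fix as usual. Take 5 mm punches, lift off the neural retina, and anchor it overnight at 37°C in 2% acrylamide with 1.4% formaldehyde.

On Friday, soak it in monomer without initiators for 90 minutes. Polymerize with initiators for 45 minutes on ice and an hour at 37°C. Denature in SDS buffer at 95°C for 90 minutes, then expand and label.

Convert your distances using the measured expansion factor. The ratio of final to starting gel diameter should be near 4.2. Ragged outer segments elsewhere in the field are no reason to discard a gel with sound cilia.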